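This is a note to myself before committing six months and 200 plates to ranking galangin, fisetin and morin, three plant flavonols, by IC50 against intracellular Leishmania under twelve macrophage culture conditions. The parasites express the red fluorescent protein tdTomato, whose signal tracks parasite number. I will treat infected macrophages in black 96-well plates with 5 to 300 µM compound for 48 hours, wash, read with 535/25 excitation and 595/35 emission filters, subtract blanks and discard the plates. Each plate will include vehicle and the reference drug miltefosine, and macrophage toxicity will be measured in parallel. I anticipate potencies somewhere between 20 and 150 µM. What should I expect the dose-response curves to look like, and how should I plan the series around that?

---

The obvious expectation is three falling sigmoids, but a high-dose well differs from vehicle in more than its parasite number. It may have lost macrophages, which my parallel toxicity assay should reveal. It has also spent two days loading with a coloured compound, and washing removes the medium more effectively than material bound inside cells or precipitated on them.

Could that residue absorb my signal? Flavonols absorb mainly ultraviolet and blue light, so strong screening at 535 nm seems unlikely. Could it add signal? I know these compounds fluoresce, particularly when bound to proteins, membranes or metals. Their usual emission is green and my excitation lies well beyond their main absorption, which is reassuring for fresh solutions. But binding, ionisation and oxidation can shift their spectra, and after exposure to 300 µM even a weak tail might rival the signal from a few surviving parasites. Vehicle, miltefosine and ordinary blanks would all miss it.

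I would then be adding a background that rises with dose to a parasite signal that falls. The curve could flatten early or turn upwards, or simply look normal with an inflated IC50. My top dose is only twice my weakest anticipated IC50, so I might never see a lower plateau that exposes the problem. Retention would also vary with compound and culture condition, which could reorder the very ranking I want, and discarded plates cannot be recounted.

I therefore expect declining curves, some incomplete, with a real but unproven risk of a false floor or upturn at high doses. Before committing, I will run the full dose ranges on infected and uninfected macrophages under the most dissimilar culture conditions, with the same incubation, wash and filters. I will fix the infected pilot wells and count parasites microscopically to see whether the readings follow them.

If uninfected wells stay dark and the counts agree, the series goes ahead as written. If the compounds add signal, the ranking will come from parasite counts on fixed plates.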